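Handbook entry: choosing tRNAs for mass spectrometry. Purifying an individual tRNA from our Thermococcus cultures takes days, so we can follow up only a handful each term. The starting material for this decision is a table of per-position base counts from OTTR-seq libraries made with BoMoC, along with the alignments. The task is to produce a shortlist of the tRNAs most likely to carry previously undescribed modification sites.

1. **Set the shortlist thresholds by reference base: above 10% misincorporation for G or C, and above 5% for A or U.** Ordinary G/C background frequently passes 5%. Since noise tends to fall at unannotated positions, a single 5% rule would make it look like the very discoveries you want to pursue.

2. Calculate rates from mature reads only, dividing non-reference reads k by coverage n. Precursors may be incompletely modified and can dilute the signal.

3. For each base, take the 75th percentile of its rates as t. Calculate p = BetaCDF(t; k + 1, n − k + 1) at each site and adjust by Benjamini–Hochberg. This guards against rates that are high through sampling chance.

4. Assign high confidence only where adjusted p < 0.05 and step 1 is satisfied. Significance alone admits noisy sites with deep coverage, and agreement between replicates cannot exclude systematic error.

5. Keep the remaining significant sites on a moderate-confidence reserve list. Some are partial or weakly detected modifications, but others would waste a purification.

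6. Remove recurring shadow signals near strong modifications or in short repeats, using well-mapped tRNAs to learn the patterns. Do not discard a site merely for being adjacent, since m¹I57 and m¹A58 can coexist.

7. Inspect log-scale rates for each base, with known modifications shown separately. Raise a threshold if much of the background lies above it, and confirm that expected signals such as m²₂G26 survive. This check matters because the thresholds are empirical and their error rate has not been independently measured.

8. Rank tRNAs by their unannotated high-confidence sites, favoring those well clear of the threshold. For marginal sites, compare the mix of misread bases with that of a known modification in a relative.

9. Submit candidates as "modified G" or the equivalent, because rates rarely identify chemistry. Expect mass spectrometry to find additional sites, since dihydrouridine and ribose methylation leave little mismatch signal.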